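Healthy fibroblasts can release less prostaglandin when given ferrostatin-1, although they have no oxidative cell death for it to prevent. Possibly normal synthesis needs the lipid peroxides it removes. An apparently complete rescue of dying cultures can therefore overstate how much release that death pathway causes.

My other reading concerns Smad6, which inhibits BMP signalling in sea urchin embryos. A little too much also silences targets of the Nodal signal, probably through related machinery, changing the embryo more than BMP loss would. Each tool reaches further than its name suggests.

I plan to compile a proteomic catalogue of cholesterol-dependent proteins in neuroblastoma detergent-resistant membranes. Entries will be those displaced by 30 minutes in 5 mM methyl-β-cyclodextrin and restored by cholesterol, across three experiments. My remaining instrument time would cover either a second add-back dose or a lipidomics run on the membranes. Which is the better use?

My list is defined by a single perturbation, so anything else it disturbs will be folded into the result. Other lipids are my equivalent of basal prostaglandin synthesis or Nodal. Proteins displaced by their loss would lengthen the catalogue under the wrong heading.

A second rescue would not reliably weed those out. Mild cyclodextrin can dislodge proteins and lower phosphatidylcholine and sphingolipid shares while bulk cholesterol reads as normal, and cholesterol can restore the proteins anyway, possibly by reordering the membrane.

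This isn't seen consistently between labs, so I'll use the lipidomics to check. I need all three classes per milligram of protein from vehicle, treated, add-back and time-matched recovery dishes. Unless cholesterol alone falls and returns to baseline, I'll label the entries "cyclodextrin-sensitive, restored by cholesterol loading".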